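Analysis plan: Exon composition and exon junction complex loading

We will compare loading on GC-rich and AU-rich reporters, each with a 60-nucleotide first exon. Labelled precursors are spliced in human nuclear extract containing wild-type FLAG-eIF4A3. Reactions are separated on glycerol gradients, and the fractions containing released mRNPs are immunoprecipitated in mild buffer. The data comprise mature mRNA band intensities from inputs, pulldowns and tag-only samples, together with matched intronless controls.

The material entering these pulldowns is finished mRNA that has already left the spliceosome. Mild buffer overstates loading when RNA remains in splicing complexes, where eIF4A3 can be present without having closed around it. Such samples need 1% Empigen BB, which removes the loose association while deposited eIF4A3–MAGOH–Y14 persists without crosslinking. Released mRNPs lack that source of signal, so we will analyse the mild-buffer measurements directly.

For each reporter, we will subtract the tag-only intensity from the pulldown intensity, divide by the input mRNA intensity and multiply by the fraction of input loaded. Input will mean the pooled gradient fractions applied to the beads, so that unequal splicing or release does not masquerade as unequal loading. Intronless controls should remain near background.

We will pair the reporters within each extract preparation and report the ratio of their recoveries, with its variation across independent reactions. Because antibody capture is incomplete, the result will be described as relative loading rather than absolute occupancy.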